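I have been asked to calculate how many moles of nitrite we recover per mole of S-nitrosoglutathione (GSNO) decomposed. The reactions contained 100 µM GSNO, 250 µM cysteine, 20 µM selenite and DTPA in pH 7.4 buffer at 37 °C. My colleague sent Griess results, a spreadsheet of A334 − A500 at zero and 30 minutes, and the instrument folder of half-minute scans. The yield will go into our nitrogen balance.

The denominator needs my attention first. With this much selenite and cysteine, GSNO can be gone in around five minutes, after which secondary products build up absorbance that subtracting A500 does not cancel. The starting signal is only about 0.09 in a 1 cm cell, so a few hundredths from products could halve the apparent consumption. Using the spreadsheet could therefore double my yield, perhaps pushing it past 100%.

I will work from the scans instead.

1. I will plot A = A334 − A500 and note the value and time of its minimum.
2. I will check whether the 334 nm band has disappeared, and look for rising uncorrected A480 as evidence of products.
3. I will calculate GSNO consumed as 100 µM × (A_start − A_min)/A_start.
4. I will divide the nitrite concentration by that amount.

If the trace rebounds, the two phases may overlap, making consumption a lower bound and my yield an upper bound. Nitrite recovery may reach only about 70% even after complete breakdown, so I won't enter the missing nitrogen as unreacted GSNO.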